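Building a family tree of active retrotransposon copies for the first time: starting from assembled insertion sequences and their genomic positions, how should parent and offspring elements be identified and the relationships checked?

Use transductions to identify parents, then check those links against internal variants.

- Annotate each insertion's boundaries, target-site duplications (TSDs) and poly(A) tail. Map any transduced sequence to the genome, and look for a full-length source immediately upstream of a 3′ transduction's match. Include non-reference insertions as candidates. Among multiple hits, those followed by poly(A) are probably siblings.
- For SVAs, keep even 10-base transductions, often just the parent's TSD. They won't map uniquely, so compare them with candidate parents' 3′ flanks, using unrelated flanks to gauge chance matches.
- Align the elements with MAFFT, mask tails and variable repeats, and build an IQ-TREE phylogeny. Offspring should share their parent's rare variants, with CpG changes weighted less because they recur.
- Check that parents are plausibly older, using population or species distributions. Shared flanks and identical TSDs on both sides suggest segmental duplication instead.

Without transductions, you can usually assign only a lineage, since young copies are nearly identical and parents may be missing. Leave those links unresolved, and confirm key ones with spanning reads.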